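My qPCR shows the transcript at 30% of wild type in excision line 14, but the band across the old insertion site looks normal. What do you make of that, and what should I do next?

Line 14 may well be a hypomorph, since a normal-looking band can hide a small deletion or footprint that disrupts transcription or splicing, and says nothing about the rest of the gene.

1. Sequence the band from homozygotes. If the flies carry a balancer, you may be amplifying only that chromosome and missing a large deletion.

2. Repeat the qPCR against a precise excision with normal protein and phenotype, since background alone can alter expression. Use three matched biological samples, two reference genes and a second primer pair. Check protein too if you have a good antibody.

3. If the site is clean but expression stays low, check splicing by RT-PCR and use transposon primers to look for a nearby reinsertion. Then sequence the whole locus, including introns, against the parental chromosome, since a small regulatory deletion could lie kilobases away. Genome sequencing is the fallback.

Don't use it as a revertant control for now. If the reduction holds, test its phenotype over a deficiency, as 30% may be enough for normal function.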